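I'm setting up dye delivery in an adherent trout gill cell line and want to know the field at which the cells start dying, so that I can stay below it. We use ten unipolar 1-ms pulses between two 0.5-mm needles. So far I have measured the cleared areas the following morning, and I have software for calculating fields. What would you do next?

I would repeat the exposures with a thicker cathode and a same-day stain. Lethal pulses of about 100 µs or more can cover a thin cathode with bubbles, unpredictably changing the field at both needles. By morning, detachment and regrowth may also have narrowed the lesion, making your limit look too high.

Start with a 1.2-mm cathode and a 0.5-mm anode, spaced 2.2 mm center to center. Model them at 1 V with your well and fill depth, reading 5 µm above the floor. Pulse in well-buffered medium, aiming for a border 0.3–1 mm from the anode, and add propidium after 2–4 hours.

Measure from the anode center to the border, perpendicular to the electrode axis. Multiply the modeled field per volt there by your voltage to get the limit for this particular train.

These settings are starting points, and findings across labs are mixed. Check for gas and heating at your strongest setting, and confirm the threshold at another voltage. Your cells may die slowly, so stain separate wells through 24 hours and use the time when lesions peak after resealing.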